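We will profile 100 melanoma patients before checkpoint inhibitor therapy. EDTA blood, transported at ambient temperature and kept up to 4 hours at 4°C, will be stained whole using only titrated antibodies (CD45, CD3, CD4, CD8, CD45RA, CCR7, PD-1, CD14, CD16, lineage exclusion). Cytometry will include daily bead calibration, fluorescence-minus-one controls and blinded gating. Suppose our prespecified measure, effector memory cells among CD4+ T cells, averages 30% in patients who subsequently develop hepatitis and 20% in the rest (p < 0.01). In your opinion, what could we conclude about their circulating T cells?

We could conclude that, before treatment, patients who later developed hepatitis had a circulating CD4+ compartment richer in effector memory cells, by about ten percentage points on average.

The design supports this reading. CD45RA and CCR7 identify the subset, whole-blood staining avoids selective losses from separation and freezing, and bead calibration, fluorescence-minus-one controls and blinded gating keep the measurement consistent. Because the measure was prespecified, the p value does not reflect a search through many subsets.

Could the wait before staining have shifted the percentages? Storage would have to kill a substantial share of one subset, or change its markers, and do so preferentially in the future hepatitis patients. Moving from 20% to 30% by cell loss alone would require roughly 40% of the other CD4+ cells to disappear. T cells survive routine transport and four refrigerated hours well, and any change in CCR7 staining should be modest. Both groups also go through the same handling before anyone knows their outcome, so the delay is not a credible explanation.

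The finding concerns proportions, so it does not tell us whether absolute counts are higher or whether these cells cause the liver injury. Its value for predicting an individual's outcome will depend on how much the distributions overlap. In this cohort, a higher baseline CD4+ effector memory fraction would be soundly associated with subsequent hepatitis.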